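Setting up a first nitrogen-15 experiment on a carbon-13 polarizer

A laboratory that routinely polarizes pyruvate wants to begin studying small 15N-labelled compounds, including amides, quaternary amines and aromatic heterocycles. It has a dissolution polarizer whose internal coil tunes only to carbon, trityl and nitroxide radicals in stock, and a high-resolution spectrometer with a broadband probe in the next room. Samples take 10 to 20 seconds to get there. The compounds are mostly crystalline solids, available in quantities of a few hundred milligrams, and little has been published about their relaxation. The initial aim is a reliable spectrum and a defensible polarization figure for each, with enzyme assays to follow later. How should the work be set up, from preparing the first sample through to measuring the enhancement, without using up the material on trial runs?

Develop the method on cheap 15N-urea and a long-lived standard such as 15N-choline, using liquid-state signal as the readout, since the internal coil cannot see nitrogen.

1. Measure each compound's shift and T1 by conventional NMR, then recover it. T1 can be much shorter at low field. Start with quaternary amines. NH amides may not survive the transfer unless exchanged into D2O.
2. Test glassing with unlabelled material, aiming for 1 to 2 M in 1:1 glycerol/water or DMSO/water. A drop frozen in liquid nitrogen should stay clear.
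3. Add 15 mM trityl and use 20 to 50 µL per shot, typically 5 to 10 mg. Nitroxides are mainly worthwhile with cross-polarization hardware.
4. Start at the carbon microwave optimum, then bracket it using the standard. Allow two to three hours, and include a little 13C tracer to confirm that DNP is working.
5. Dissolve in 4 mL of degassed D2O buffer with 0.1 mM EDTA, away from any pKa, and use a magnetic carrier. Pyridine-type nitrogens, as in nicotinamide, can lose their signal even well above the pKa, possibly through proton exchange. For those, try ordinary water at pH 12 to 13, keeping base out of the stock to avoid hydrolysis. This doesn't always help, so compare with neutral buffer for each compound.
6. Acquire with calibrated 10° pulses every two seconds, starting before arrival.
7. Record a fully relaxed thermal spectrum of the same tube without NOE, adding gadolinium chelate to shorten T1 and counting any hydrolysis product in the integral. If it is too weak, use a concentrated reference.

Correct for scans, gain, flip angle and concentration. At 9.4 T and room temperature, 10,000-fold enhancement is 3.3% polarization. Report triplicates with transfer times, and remeasure T1 in assay buffer before starting enzymes. Neutralize alkaline samples only at the magnet, quickly and thoroughly, and expect some loss.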